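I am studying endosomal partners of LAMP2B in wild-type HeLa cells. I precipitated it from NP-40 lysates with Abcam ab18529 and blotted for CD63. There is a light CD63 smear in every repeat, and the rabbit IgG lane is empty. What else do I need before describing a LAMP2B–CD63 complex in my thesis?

First find out whether LAMP2A brought the CD63 down. Although sold for LAMP2B, ab18529 can precipitate substantial LAMP2A, which associates with CD63 and Alix. Repeats and IgG controls cannot expose this. The evidence comes from one cell line, so test your lot by blotting the eluate with anti-LAMP2A ab18528. If LAMP2A appears, knock it out by targeting exon 9A, confirm that LAMP2B and CD63 remain in the input, and precipitate again. Claim the complex only if CD63 still comes down without LAMP2A and disappears from the pulldown when LAMP2B is removed.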